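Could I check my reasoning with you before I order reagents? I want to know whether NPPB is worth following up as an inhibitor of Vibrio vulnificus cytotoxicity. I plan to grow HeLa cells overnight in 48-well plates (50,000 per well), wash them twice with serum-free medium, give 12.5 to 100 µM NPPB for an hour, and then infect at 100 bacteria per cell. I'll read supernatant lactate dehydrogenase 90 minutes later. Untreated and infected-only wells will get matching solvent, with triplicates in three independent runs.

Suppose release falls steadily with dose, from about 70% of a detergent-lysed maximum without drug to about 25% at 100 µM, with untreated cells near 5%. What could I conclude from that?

Let's subtract the background first. Infection-dependent release falls from 65 points to 20, which is roughly 70% protection. Now we ask what else differs between those wells, given that the solvent is matched.

NPPB acts on host chloride channels and can uncouple mitochondria, so could we just be seeing sick or fewer cells? To get this result through cell number, we would need to lose about two thirds of the available LDH without it appearing in the supernatant. A total exposure of two and a half hours is far too short for growth inhibition to do that, and direct membrane damage would raise release, working against the result.

The treated supernatants also contain NPPB while the detergent maximum presumably does not, so any assay interference would not cancel. Its yellow colour would tend to add absorbance, however, and it would have to suppress the enzyme reaction by about two thirds to mimic protection. That is unlikely, and adding 100 µM NPPB to some lysate checks it cheaply.

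The more substantial limit is where the drug acts. As written, it stays in the well during infection, so both partners are exposed. It could slow the bacteria, reduce their toxin delivery, or delay host swelling and rupture. Each would give real protection at 90 minutes, and this readout cannot separate them.

So we could conclude that NPPB dose-dependently reduces V. vulnificus-induced HeLa lysis under these conditions, and that it is worth following up. We could not yet call it a specific inhibitor of bacterial virulence. I would order the reagents, include drug-only wells and the spiked lysate, and then use bacterial counts in the same medium and separate pretreatment of each partner to locate the effect.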